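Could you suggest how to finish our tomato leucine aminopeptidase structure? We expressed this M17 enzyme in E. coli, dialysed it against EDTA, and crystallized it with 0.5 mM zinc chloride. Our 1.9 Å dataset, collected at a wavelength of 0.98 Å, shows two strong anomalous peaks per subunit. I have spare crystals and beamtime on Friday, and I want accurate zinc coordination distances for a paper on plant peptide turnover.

Use Friday to establish which element you have. Manganese from E. coli can remain at both sites through EDTA treatment and crystallization with zinc, although how often is unknown. It would also give your anomalous peaks, and zinc modelled in its place would refine plausibly at about 0.8 occupancy.

Back-soak a crystal in zinc-free solution and record its X-ray fluorescence, looking for manganese at 5.90 keV and zinc at 8.64 keV. Then make the key measurement by collecting from that crystal at 0.98 and 1.305 Å, on either side of the 1.283 Å zinc edge. Keep Friedel mates separate, and calculate both anomalous difference maps with refined model phases and one resolution cutoff.

At each site, divide the long-wavelength peak by the short-wavelength peak, calibrating against sulfur where visible. Expect about 0.2 for zinc and 1.6 for manganese. Intermediate values may mean a mixture. Iron, cobalt, nickel and copper peaks also rise, so let fluorescence name the element.

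Only then refine your distances, using that element's scattering factors and restraints. The cofactor in the living plant remains a separate question.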